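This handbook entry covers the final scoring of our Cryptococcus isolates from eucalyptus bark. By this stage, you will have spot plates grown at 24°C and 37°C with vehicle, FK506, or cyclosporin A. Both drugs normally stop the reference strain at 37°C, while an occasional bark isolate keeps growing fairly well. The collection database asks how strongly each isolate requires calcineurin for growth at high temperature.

1. Score tolerant isolates by comparing two independent calcineurin deletions with their untreated parent at both temperatures. Expect greater damage than with drugs, because both inhibitors can act incompletely despite using different partner proteins and stopping the reference.
2. Grow parents and mutants, including reference mutants, in triplicate shaken broth at both temperatures for up to 96 hours. An advantage on agar may disappear in liquid.
3. Until then, enter weak drug effects as probable lower bounds, assuming little off-target toxicity. Evidence is too sparse to support a correction factor.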